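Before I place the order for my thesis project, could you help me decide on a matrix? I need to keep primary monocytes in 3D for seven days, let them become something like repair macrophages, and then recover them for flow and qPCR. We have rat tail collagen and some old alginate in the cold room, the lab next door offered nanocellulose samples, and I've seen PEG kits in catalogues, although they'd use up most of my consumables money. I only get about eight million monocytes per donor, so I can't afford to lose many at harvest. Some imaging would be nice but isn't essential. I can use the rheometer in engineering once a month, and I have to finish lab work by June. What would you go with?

I'd use the rat tail collagen. Monocytes do well in it, it images reasonably, and collagenase releases them gently.

- Start with 2 mg/mL collagen, neutralised on ice, and 200,000 cells per 100 µL gel in a 48-well plate. Set for 30 to 45 minutes at 37°C before adding medium.
- Feed RPMI with 10% serum and 50 ng/mL M-CSF every two to three days. Add 20 ng/mL IL-4 for the last 48 hours, keeping an M-CSF-only control.
- Harvest with 1 mg/mL collagenase in calcium-containing buffer for 20 to 40 minutes at 37°C, then rinse with cold PBS and EDTA to collect stragglers.
- For qPCR, lyse separate gels directly in TRIzol to avoid digestion losses.

Thirty gels take six million cells, leaving some for plastic controls. Run a small pilot first to check that your stock still gels, measure recovery, and confirm that CD206 and CD163 staining survives digestion. One rheometer session should cover basic characterisation.

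If recovery is poor, alginate dissolves quickly in citrate or EDTA, but buy fresh, low-endotoxin material. PEG is worth the money only if tuning stiffness is central to your thesis, and nanocellulose adds harvest troubleshooting you don't need before June. If you do try next door's samples, ask for a phosphorylated grade, which can induce CD206 without cytokines, but check CD163 and IL-1β before calling those cells repair macrophages. Spend the money on cytokines, antibodies and enough collagen from one lot to finish.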